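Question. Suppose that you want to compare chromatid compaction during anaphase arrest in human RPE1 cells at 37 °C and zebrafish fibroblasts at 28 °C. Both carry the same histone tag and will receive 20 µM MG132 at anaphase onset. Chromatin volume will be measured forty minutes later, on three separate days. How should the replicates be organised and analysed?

Model answer. One schedule is being imposed on two systems, although it is established for only one. If the other responds more slowly, a difference in speed will be reported as a difference in capacity. Methane-producing cultures illustrate this: for unknown reasons they can use carbon-13-labelled hexadecane weeks later than the ordinary compound, so same-day harvests compare different stages.

If MG132 acts late in the fish cells, they will exit mitosis, and their decondensed nuclei will be misread as loosely compacted chromatids. Replication would only repeat that error. This is a suspicion, prompted by Drosophila S2 cells, which need dosing about 30–60 minutes before onset, probably because of slow uptake.

Lead time must therefore be set for each cell type before replicates are planned. Dose many marked metaphase fish cells at 20 µM, image every five minutes, and plot fate against onset time minus addition time. Look for a window between normal exit and metaphase arrest. If there is one, collect fish cells from it, dose RPE1 at onset, and compare only verified arrests, treating each day as one replicate.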